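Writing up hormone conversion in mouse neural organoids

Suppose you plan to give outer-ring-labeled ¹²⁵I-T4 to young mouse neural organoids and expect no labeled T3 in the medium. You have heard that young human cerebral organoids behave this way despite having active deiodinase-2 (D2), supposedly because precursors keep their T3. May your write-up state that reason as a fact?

No. Retention is possible, but so are destruction by deiodinase-3 (D3) and very low production in intact cells. The mismatch itself is known in day-20 male human iPSC-derived organoids from one protocol. For mouse tissue, it is a reason to check the medium against a sonicate.

1. Split one batch of equal age into intact and sonicate assays, so that development cannot explain a difference. Purify the tracer on LH-20 that day to lower background.

2. Wash the sonicate portion in cold PBS, disrupt it on ice in 0.1 M PBS, 1 mM EDTA and 0.25 M sucrose, and measure protein. This is the essential sample, because it can reveal enzyme that medium misses.

3. Give both portions tracer, 0.5 µM T4 and 10 nM unlabeled T3, so that hormone concentrations match. Run tissue-free blanks, since conversion may be slight.

4. Start sonicates at 50–100 µg protein, 20 mM dithiothreitol and 100,000 cpm in 200 µL for 1–3 hours at 37°C. For a valid rate, confirm linearity, under 20% T4 use, and about equal labeled T3 and iodide. With a marginal peak, pilot again at 1–2 nM T4, changing both portions.

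5. Analyze medium, washed intact tissue and sonicate, because retained hormone would be in the tissue. Try two volumes of cold methanol, centrifugation and dilution in 20 mM ammonium acetate before chromatography with radiation detection.

6. Compute sonicate activity as 2 × T3 count fraction above blank × pmol T4 ÷ (mg protein × hours). The two allows for label leaving as iodide.

7. Match the claim to the evidence. Labeled T3 in tissue but not medium supports retention, while labeled T2 or reverse T3 points to D3. Conversion confined to sonicates shows only capacity, since sonication changes the solution and substrate access.

Report sonicate activity as enzyme capacity, and call retention a possibility unless your intact tissue supports it.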